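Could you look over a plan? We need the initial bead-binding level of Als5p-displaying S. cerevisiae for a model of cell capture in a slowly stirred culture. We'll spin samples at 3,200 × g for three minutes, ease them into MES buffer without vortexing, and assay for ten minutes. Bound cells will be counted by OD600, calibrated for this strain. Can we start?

Optical density is often questioned as a cell count, but your calibration answers that.

What catches my eye is that the measured cells undergo a step that the modelled cells never will. Even a step intended to be neutral can make cells change state. Drugs used to preserve proteins on ribosomes can, when overdone, reduce the association instead, probably by provoking a stress response.

Your unintended stimulus is the transfer into buffer. Force is thought to draw Als5p into tightly binding clusters, so your parameter would be too high and the model would overpredict initial capture.

Skipping the vortexer isn't enough, because that one spin with gentle resuspension can raise initial adhesion about 1.7-fold. Buffer the growth medium itself at pH 5.5, for which MES is suitable. Swirl, slowly transfer 1 mL, and shake with beads at 170 rpm for ten minutes at most. If a separate buffer is essential, rehearse the transfer with the culture's own medium, and use it only if binding agrees with that of cells that have never been centrifuged.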